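Voltage-clamp recording identifies proton channels, usually by demanding a sizeable current that reverses at the predicted voltage. In tiny suppressor cells from tumours, currents are small and leak distorts that voltage, so many valid recordings would probably be refused.

Likewise, screening root DNA by ultraviolet purity ratios discards soil-kit extracts that amplify well, since absorbing contaminants needn't inhibit PCR. Both standards demand something that some real cases lack.

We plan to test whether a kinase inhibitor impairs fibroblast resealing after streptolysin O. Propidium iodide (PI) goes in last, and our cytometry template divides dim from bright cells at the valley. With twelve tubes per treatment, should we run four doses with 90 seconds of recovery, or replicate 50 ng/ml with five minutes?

The template demands brightness, as those standards demand large currents or clean ratios. Partly resealed cells can be only faintly stained and get counted as repaired, making the inhibitor look harmless. Mild wounding and long recovery may also let them catch up. Choose the dose series and change the gate. Results differ between labs, so check for the effect here.

1. Bind 50–300 ng/ml toxin on ice, including calcium-free tubes to confirm equal wounding.
2. Allow 90 seconds at 37 °C, chill, then add PI.
3. Fix the gate at the no-toxin peak's 99th percentile, excluding dead cells and checking both treatments' baselines.
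4. Overlay histograms for a shifted dim peak, and report intermediate and bright cells separately.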